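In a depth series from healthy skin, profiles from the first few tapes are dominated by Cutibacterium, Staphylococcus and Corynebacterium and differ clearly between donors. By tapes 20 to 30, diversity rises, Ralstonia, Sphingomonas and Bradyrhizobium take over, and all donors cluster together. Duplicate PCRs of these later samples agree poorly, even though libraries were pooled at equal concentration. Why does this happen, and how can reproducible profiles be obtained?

The deep profiles are almost certainly dominated by contaminant DNA. Bacterial numbers fall steeply through the stratum corneum until background from reagents and tape outweighs the skin signal. On the upper buttock, bacterial DNA can be undetectable by about 15 strips, so tapes 20 to 30 are probably too deep. Ralstonia, Sphingomonas and Bradyrhizobium are classic reagent and water contaminants, and a shared background explains both the higher diversity and the convergence of donors. Duplicates disagree because each PCR receives a different handful of molecules, which equal pooling afterwards cannot correct.

That depth limit varies between labs and may not hold for your site, tape and pressure. The quickest check is 16S qPCR across the series, alongside unused tapes, extraction blanks and PCR blanks. Expect copy numbers to level off near the tape blank where those genera take over. Sequencing the controls locates the source: taxa in all blanks implicate PCR reagents, those in extraction and tape blanks implicate the kit, and those only in tape blanks implicate the tape or handling. Replace the offending component.

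Reproducibility then requires more template. Take your deepest sample at the last level reliably above the blanks, with about 10 strips as a starting point. Near that limit, pool about five consecutive tapes into one extraction, adding matching depths from adjacent sites if needed, and use the same number of tapes in the blanks. Bead beat with the adhesive exposed, elute in 20 to 30 µl, and put more extract into each PCR, aiming for around a thousand 16S copies or more. Extra cycles alone won't help. Use clean forceps for each tape, randomise depths across batches, and run a diluted mock community series to find where profiles become unreliable.

Set an acceptance rule beforehand, such as tenfold more copies than the blanks plus agreement between duplicates. The decontam package helps with borderline samples, but cannot rescue those that are nearly all background. Avoid deleting every taxon found in a blank, since real skin organisms turn up there too.

If pooled deep tapes still match the blanks, report them as below the limit of reliable profiling. Targeted qPCR for Cutibacterium acnes and staphylococci can often follow the residents deeper.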